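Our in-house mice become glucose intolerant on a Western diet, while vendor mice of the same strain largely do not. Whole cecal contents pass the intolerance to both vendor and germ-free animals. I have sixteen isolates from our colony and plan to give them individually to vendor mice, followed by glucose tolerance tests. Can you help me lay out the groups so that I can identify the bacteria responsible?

Use your in-house mice as recipients. A single isolate may need partners that came along in the transplant but are missing from vendor and germ-free animals.

Find an antibiotic that abolishes the intolerance while sparing part of the community, and confirm that suppression lasts through the assay after withdrawal. Stop the drug, gavage one isolate per group daily for eight days, then start the diet. Give saline to untreated and antibiotic-only in-house controls. A hit moves glucose tolerance from the antibiotic-only baseline back toward the untreated value.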